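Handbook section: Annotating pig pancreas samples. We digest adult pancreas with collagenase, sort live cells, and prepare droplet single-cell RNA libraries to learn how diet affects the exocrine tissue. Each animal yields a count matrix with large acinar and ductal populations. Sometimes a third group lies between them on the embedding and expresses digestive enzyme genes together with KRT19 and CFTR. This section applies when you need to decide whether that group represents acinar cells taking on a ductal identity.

The usual approach is to accept any group too abundant for the vendor's doublet rate. However, that figure covers only cells that meet by chance. Acinar and duct cells are physically joined, and pairs that survive digestion and sorting can raise estimated rates to around 30%. Treat the group as suspected doublets.

1. Cluster each animal separately before integration or trajectory fitting, because pairs can imitate a transition.
2. Score cell cycle. Keep proliferating clusters marked by genes such as MKI67, because division can also produce large libraries and mixed markers.
3. Check whether UMI and gene counts exceed those of both parents, because two cells supply more RNA.
4. Check whether the group lacks markers separating it from both parents, because a pair has no genes of its own.
5. Run DoubletFinder with a 20% expected rate, pN = 0.25, and pK swept per sample. Look for concentrated calls, because it will always flag some barcodes.
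6. Average normalized expression within each parent, then average the two profiles to imitate a pair. Look for a correlation of at least 0.99 with the group's mean. This should beat either parent alone, because related cells already correlate well.
7. Remove the group as putative doublets only if steps 3 to 6 all agree, and report the removal. Singlet-level counts or unique markers justify keeping it.
8. Estimate the overall rate as fAB / (2 × fA × fB), using the mixed and parent barcode fractions. Preferential pairing or a large mixed group inflates this figure, so investigate digestion, ambient RNA, and possible real cells if it is extreme.
9. Merge the cleaned samples and repeat at 10%, because pooling reveals rarer pairs.

These cutoffs are working choices and cannot exclude rare transitional cells. Before reporting a transition, try another digestion protocol and demonstrate both programs within individual cells in sections.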